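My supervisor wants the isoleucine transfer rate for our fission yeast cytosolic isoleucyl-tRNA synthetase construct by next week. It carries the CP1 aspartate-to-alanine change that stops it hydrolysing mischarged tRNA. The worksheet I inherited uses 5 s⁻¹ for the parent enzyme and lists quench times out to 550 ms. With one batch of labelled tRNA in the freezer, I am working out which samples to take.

Can I keep that worksheet? Only if the mutation leaves transfer alone. It does in *E. coli*, but that is a poor guarantee for a fungal enzyme. Even from a separate domain, this change can make charging three or four times slower, and transfer itself can suffer. Little is known about transfer in most orthologues, so I will allow for 1 to 5 s⁻¹ and test it. At the slow end, 550 ms would capture less than half the reaction.

The parent's half-life is about 140 ms. I will mix preformed enzyme-adenylate with limiting tRNA and stop one reaction at 420 ms and another at 5.5 s. Their ratio after background subtraction, f, gives k = −ln(1 − f)/(0.42 s). A ratio of 0.88 would mean no change, whereas 0.34 would mean fivefold slowing.

Then I will take five points, doubling from a quarter of the mutant's half-life to four half-lives. I will accept the exponential fit once the plateau is clear and twice the enzyme gives the same rate constant.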